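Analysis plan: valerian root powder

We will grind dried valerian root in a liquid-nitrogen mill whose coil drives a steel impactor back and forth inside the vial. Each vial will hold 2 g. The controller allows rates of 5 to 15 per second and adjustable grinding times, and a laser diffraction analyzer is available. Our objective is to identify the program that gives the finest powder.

Rate will be selected before duration. We will not default to the maximum, because it can leave particles twice as large as an intermediate rate does, and extra milling may not close the gap. Loads will receive four 3-minute cycles at 8, 10, 12 or 15 per second. The lowest surface-weighted mean diameter, D[3,2], will determine the rate. Because evidence for an intermediate optimum is limited, fresh loads will confirm that rate and its neighbors. Only then will we vary cycle length, adopting the shortest beyond which size stops falling.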